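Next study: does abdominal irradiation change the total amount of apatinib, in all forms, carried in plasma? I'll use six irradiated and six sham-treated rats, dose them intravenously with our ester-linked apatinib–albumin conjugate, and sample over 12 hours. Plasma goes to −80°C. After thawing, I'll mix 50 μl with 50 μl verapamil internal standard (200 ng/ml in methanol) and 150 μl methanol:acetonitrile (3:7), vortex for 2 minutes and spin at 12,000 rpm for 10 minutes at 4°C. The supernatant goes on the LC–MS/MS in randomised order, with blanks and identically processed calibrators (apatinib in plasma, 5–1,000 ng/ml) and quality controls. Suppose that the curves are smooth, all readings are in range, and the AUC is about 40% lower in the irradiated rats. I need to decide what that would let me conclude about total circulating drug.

The deciding issue is which forms of apatinib reach the instrument. Adding 200 μl of organic solvent to 50 μl of plasma precipitates albumin. This releases drug held noncovalently, but apatinib attached through an ester bond goes into the pellet with the protein. Nothing in the procedure deliberately cleaves that bond, and any conjugate remaining in solution would not register at the parent drug's mass transition. Calibrators and quality controls made with unconjugated apatinib will perform well without revealing the loss.

The assay therefore measures released apatinib, including any liberated during handling or thawing. This could approximate the total only if cleavage were nearly complete before extraction. For an albumin conjugate intended to circulate, the attached fraction is likely to be substantial and may dominate throughout the 12 hours. A 40% lower AUC could then reflect slower ester cleavage, faster clearance of released drug, or faster loss of conjugate. Slower cleavage could even leave more total drug in the irradiated animals.

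The result would show about 40% lower exposure to unconjugated apatinib, provided that cleavage after sampling is negligible, but it would establish neither the size nor the direction of a change in total circulating drug. Each sample should be split, with one aliquot stabilised promptly against ester hydrolysis and the other fully hydrolysed before precipitation. Conjugate-spiked plasma controls should confirm complete release and survival of apatinib under those conditions. The hydrolysed aliquot gives conjugated plus released drug. If “all forms” includes metabolites, these need separate measurement or a radiolabelled dose.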